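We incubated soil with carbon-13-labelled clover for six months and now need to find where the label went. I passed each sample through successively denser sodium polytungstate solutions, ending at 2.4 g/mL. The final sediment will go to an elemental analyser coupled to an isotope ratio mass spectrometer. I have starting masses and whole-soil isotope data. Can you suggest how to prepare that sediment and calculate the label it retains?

Send it for analysis unrinsed. After sodium exposure, repeated washing strips organic matter, potentially including your label. Three washes can take roughly a tenth of soil carbon, though the label's loss is uncertain; washing a spare replicate would reveal it.

Verify that the polytungstate is essentially free of C and N. Remove the supernatant, dry to constant mass around 50 °C, weigh and grind everything. Retained excess carbon-13 equals dry mass including salt × measured carbon mass fraction × excess atom fraction over unlabelled soil, approximately. Clean salt cancels from this product.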